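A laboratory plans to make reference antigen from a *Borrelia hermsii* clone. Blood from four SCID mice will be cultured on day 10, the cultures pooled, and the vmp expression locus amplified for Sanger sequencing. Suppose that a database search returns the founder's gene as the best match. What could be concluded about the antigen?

**Model answer.** A whole population is being described by one consensus, many generations after cloning. Heritable changes that occur on their own continue in the absence of selection, and a consensus can conceal the resulting minorities.

In SCID mice the founder persists while gene conversion produces other serotypes. The match therefore shows that the founder is present and probably predominant. Calling the antigen pure would overstate the result.

Indeed, most day-10 SCID cultures should be expected to contain detectable variants, although the evidence is narrow and the reason for so much mixing is unknown. Each culture should be typed before pooling, by comparing its amplicon digest with the inoculum's and examining the raw trace for overlapping peaks. Ambiguous reads need deep sequencing or cloning, with about 60 clones for a 95 percent chance of catching a 5 percent variant. The laboratory should also pilot an earlier harvest, starting at day 3, a time supported so far only in immunocompetent mice.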